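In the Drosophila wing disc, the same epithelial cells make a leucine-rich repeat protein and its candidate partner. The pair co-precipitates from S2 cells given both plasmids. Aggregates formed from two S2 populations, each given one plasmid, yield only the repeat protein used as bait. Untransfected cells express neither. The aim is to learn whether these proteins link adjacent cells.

Recovery requires every component of a complex to be present. If the bait's membrane must also contain partner, disc cells qualify but these aggregates cannot, however often they are tested. So supply partner there. That copy could co-precipitate without crossing between cells, so the neighbour's copy needs a different label.

Accordingly, aggregate bait-plus-partner-Myc cells with partner-V5 cells, precipitate bait, and calculate V5 divided by recovered bait. Signal above empty-vector neighbours and combined separate lysates, with a clean bait-free control, supports association between cells. How often this rescues a negative is unknown, so run the original pairing alongside.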